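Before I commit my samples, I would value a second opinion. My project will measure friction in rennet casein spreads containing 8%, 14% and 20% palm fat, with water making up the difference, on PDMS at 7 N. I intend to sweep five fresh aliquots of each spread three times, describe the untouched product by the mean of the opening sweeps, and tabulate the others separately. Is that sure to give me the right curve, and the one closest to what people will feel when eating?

It is the right way to describe the intact spread, provided that your pins are not merely running in. Spreads like yours change during measurement. After one sweep the boundary peak loses height and width, by an amount that varies with the recipe, so a pooled curve would blend fresh and rubbed material unevenly across your series.

You can settle the question of the pins quickly. Finish three sweeps, clean the surfaces, and put a new 1 g aliquot on the same pins. A high first peak that comes back shows that running-in is not the whole explanation. If it stays away, condition the pins and repeat the test.

Mouthfeel carries no such assurance. Whether the first sweep predicts it better than later ones is unproven. At 2–200 mm/s, the speeds proposed for eating, the choice of sweep matters less and the formulations also lie closer together.

Go ahead with your five aliquots on clean, checked pins, and report the mean opening sweep as the instrumental friction of the intact spread.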